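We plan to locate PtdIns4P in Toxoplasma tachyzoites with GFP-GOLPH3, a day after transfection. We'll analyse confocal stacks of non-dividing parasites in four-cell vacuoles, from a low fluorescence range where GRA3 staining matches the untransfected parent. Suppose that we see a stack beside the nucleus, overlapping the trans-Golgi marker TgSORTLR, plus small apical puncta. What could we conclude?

Any reagent that acts inside living cells may help to produce the result, much as a drug used to save a protein from degradation can reduce its binding to a real partner. With PtdIns4P probes, the trouble comes with tight binding or heavy expression. Plentiful P4M, probably by monopolising the lipid, makes a Golgi-like spot out of undersized vesicles full of dense granule cargo, without slowing growth.

That artefact shows itself as displaced cargo. You are using a weak binder at low levels, and the cargo protein GRA3 looks as it does with no probe at all. Those are the conditions in which the pattern can be read at face value.

You could therefore report a Golgi/trans-Golgi pool, with puncta consistent with a post-Golgi pool, though brightness won't establish their relative sizes. Run the analysis as planned, and describe those pools as native.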